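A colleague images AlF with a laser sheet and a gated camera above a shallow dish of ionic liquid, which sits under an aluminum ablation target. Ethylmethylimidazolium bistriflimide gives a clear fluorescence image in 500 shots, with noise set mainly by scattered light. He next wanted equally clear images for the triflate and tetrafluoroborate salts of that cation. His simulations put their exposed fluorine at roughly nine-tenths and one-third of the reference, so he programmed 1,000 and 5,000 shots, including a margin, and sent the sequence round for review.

The extra shots have gone to the wrong liquid. AlF yield depends strongly on which anion holds the fluorine, and using a camera does nothing to change that. Expect triflate to give a tenth of the bistriflimide signal or less, although both present CF₃ groups. Expect tetrafluoroborate to roughly match the reference despite its low exposure. Competing reactions or loss of AlF probably explain the triflate deficit, but the mechanism is unproven.

He should rebuild the sequence as follows.

First, replace the exposure ratios with a signal ratio r measured for each anion. Suitable starting values are 0.07–0.10 for triflate and 0.9–1.3 for tetrafluoroborate. They come from one apparatus and only a few salts, so he should check them with heavily binned images. Any untested anion needs a pilot that allows for a signal over tenfold below the exposure prediction.

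Second, recalculate the shots. Because background dominates, the requirement is 500/r². Triflate needs about 50,000 to 100,000 shots, while tetrafluoroborate needs about 300 to 600. His planned triflate image would probably look nearly blank. If signal shot noise dominated, the multiplier would be only 1/r.

Third, begin triflate at high fluence. At 532 nm, about 42 J/cm² is a reasonable starting point, whereas near 11 J/cm² it may be unquantifiable. If he changes fluence, he must establish the reference shot count again.

Fourth, alternate each sample with the reference at identical fluence. To compare yields, he should subtract background, sum the same image region, and integrate over ablation–probe delay, ending before AlF comes back from the walls.

Finally, if a liquid is weaker than even these estimates, he should repeat it with independently sourced material checked by proton and fluorine NMR. A dim image alone would not show that the surface lacks fluorine.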